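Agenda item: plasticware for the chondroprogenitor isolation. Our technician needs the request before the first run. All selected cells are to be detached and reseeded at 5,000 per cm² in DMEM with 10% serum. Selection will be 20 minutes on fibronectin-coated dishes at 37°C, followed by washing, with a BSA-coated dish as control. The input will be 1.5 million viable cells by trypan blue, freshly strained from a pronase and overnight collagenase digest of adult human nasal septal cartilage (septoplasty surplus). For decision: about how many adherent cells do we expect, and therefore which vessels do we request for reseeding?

At 5,000 per cm², each 1% of the 1.5 million input that adheres gives 15,000 cells and needs 3 cm². It is tempting to assume that progenitors make up about 1% and request a single well of a twelve-well plate. But that expectation belongs to rare colony-forming cells, chiefly in articular cartilage, whereas this protocol reseeds everything that sticks from a nasal septal digest.

Those differences could change the count considerably. The dish responds to working fibronectin receptors, and ordinary differentiated chondrocytes also carry α5β1 integrin. A cell can attach in 20 minutes without ever founding a colony. Septal cartilage also differs from joint cartilage in developmental origin and mechanical history, so I cannot assume that the same fraction attaches quickly. Tens of percent is a real possibility, although findings on this are mixed across labs.

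The digest could pull the other way. Pronase can strip surface proteins, and trypan blue reports an intact membrane without saying anything about integrins. Receptors may recover during the overnight collagenase step, but I cannot tell how fully. Straining removes large clumps that would otherwise settle and inflate the yield. The BSA dish shares the digest and washing, so it will reveal nonspecific sticking, but only on the day, too late to inform the order.

My working figure would be around 150,000 cells, needing 30 cm², but anything from about 15,000 to 750,000 seems credible, which spans 3 to 150 cm². No single vessel holds the density across that range. The firm limit is the input itself, which would need 300 cm² if every cell attached, and covering that limit is cheap compared with wasting a surgical sample.

The request should be one twelve-well plate, one six-well plate, two T25 flasks and four T75 flasks. Have the technician count the detached cells and divide by 5,000 to get the area. Below about 125,000 cells, use wells, at roughly 19,000 per small well or 48,000 per large one. Above that, combine T25s at 125,000 each and T75s at 375,000 each, putting any remainder in wells.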